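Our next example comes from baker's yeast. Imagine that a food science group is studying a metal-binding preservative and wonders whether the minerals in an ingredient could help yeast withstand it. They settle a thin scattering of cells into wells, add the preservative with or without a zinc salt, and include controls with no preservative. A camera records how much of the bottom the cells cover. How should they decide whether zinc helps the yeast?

Most people would compare coverage with the preservative still present, and the trouble is that this detects only growth. A cell that is alive and waiting takes up roughly the space of one that has died. Zinc might determine which of those you have, while your two pictures look alike.

So take that picture at the end of exposure, and then let the cells show you what they can still do. Spin them down gently and return them to fresh medium with no preservative or added zinc. Do precisely the same to the preservative-only wells, since they may bounce back without help. Photograph again about four days later, with earlier looks too, because yeast can fill a well quickly.

Now subtract preservative-only coverage from coverage with both compounds. An early advantage tells you zinc allowed growth. An advantage only after the switch tells you it left the population better able to restart.

This idea comes from sparse evidence in chytrids, so try several doses in yeast. Too little lets both groups return, and too much lets neither.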